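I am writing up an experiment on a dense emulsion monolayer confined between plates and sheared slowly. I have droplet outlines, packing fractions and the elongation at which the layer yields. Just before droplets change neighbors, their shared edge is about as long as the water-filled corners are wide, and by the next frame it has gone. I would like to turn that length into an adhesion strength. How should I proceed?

That length cannot establish adhesion, because non-adhesive droplets can do the same thing. The expectation of a vanishing edge assumes smooth shrinkage at a pace set by the imposed shear. An individual contact can instead collapse suddenly with about one corner width remaining.

Treat it as a rearrangement threshold to be measured. Across many events, record flat length, corner width and the distance between corner centers, and mark where shrinkage accelerates. Repeat at other frame rates and shear rates, and include a non-adhesive control at matched packing, measured at the droplet equators.

Then test it against your yielding data, provided the droplets relax faster than you shear them. Run quasistatic vertex simulations with your size distribution and strain amplitude, exchanging neighbors at corner center separation ℓ = α√((1−φ)/ρ), for packing fraction φ and number per area ρ. Fit α to your yield elongation. It may be around twice the classical 2.0. Above ℓ√ρ ≈ 0.3, trust only the images.

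Leave the cause open in your paper. Instability and friction are candidates, and the evidence covers just one emulsion system.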